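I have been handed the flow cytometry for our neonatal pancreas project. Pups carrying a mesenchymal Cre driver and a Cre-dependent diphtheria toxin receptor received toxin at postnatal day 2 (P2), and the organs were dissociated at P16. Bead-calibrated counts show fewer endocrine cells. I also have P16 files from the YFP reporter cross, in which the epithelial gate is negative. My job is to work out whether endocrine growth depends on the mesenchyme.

The reporter files were collected two weeks after the dosing age. Recombination is permanent, but fluorescence can fade, and very little receptor is enough to kill. That empty gate cannot tell me whether the toxin hit epithelium directly.

My priority is to run reporter pups at P2 against Cre-negative pups, treating even a dim shift as a possible target. Dissociation loses dying cells, so I also need sections stained for death and phagocyte accumulation on every day through P16. A delayed wave could be over before harvest.

For each population, mesenchyme included, I will calculate 100 × ablated count / control count, using absolute counts and toxin-treated Cre-negative littermates. Only populations unlabeled at P2 can serve as specificity controls.

If another population is labeled, I need to remove mesenchyme without this driver and, separately, remove that population alone. I can credit the mesenchyme if only the first reproduces the deficit. I am borrowing this reasoning from limited evidence in brain, so my own series must establish the timing here.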